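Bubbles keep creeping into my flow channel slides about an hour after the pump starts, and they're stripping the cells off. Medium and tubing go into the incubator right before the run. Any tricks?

Put the medium, tubing, reservoirs and slides in the incubator the night before. Medium and plastic release dissolved gas as they warm, which fits bubbles appearing an hour in. Use a vented or loosened cap for the medium, and equilibrate the slides in their sterile packaging before seeding.

On the day, circulate medium through the loop for 30 to 60 minutes without the cells, tapping the connectors to dislodge trapped air. Then stop the pump, clamp the tubing, fill the slide ports until they bulge and connect liquid to liquid. Work quickly and keep the slide off the cold hood surface, since cooling and rewarming undoes some of the equilibration.

If bubbles persist, run a cell-free slide for two hours and watch where they first appear. Tiny ones growing all over the walls mean it is still outgassing. A train starting at one joint means air is being drawn in, usually on the suction side, where a fitting can admit air without dripping. Reseat or replace it, and check for worn pump tubing. Bubbles leaving the reservoir mean the level is too low or the return is splashing, so add medium and keep the intake submerged and well away from the return.

With a peristaltic pump, have it push medium through the slide, because suction encourages gas to come out of solution. Raising the outlet reservoir 10 to 20 cm above the slide adds a little helpful back pressure. The fallback is a primed bubble trap just upstream of the slide, inside the incubator.

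If you have to run today, warm the medium fully to 37 °C, degas it under vacuum for 10 to 15 minutes in a vacuum-rated vessel, then circulate it in the CO2 incubator for at least an hour, until the pH recovers, before connecting the cells.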